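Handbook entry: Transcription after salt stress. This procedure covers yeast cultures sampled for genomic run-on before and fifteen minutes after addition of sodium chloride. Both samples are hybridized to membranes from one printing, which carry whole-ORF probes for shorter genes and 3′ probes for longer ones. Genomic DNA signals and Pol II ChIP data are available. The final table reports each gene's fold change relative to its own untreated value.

1. Identify the comparison. Ranking different genes calls for subtracting the gap between the run-on and ChIP length curves within each probe design, because run-on overstates short genes. Here each gene is compared with itself, so a constant bias cancels.
2. Divide by each membrane's genomic DNA signal to account for spot differences.
3. Normalize the hybridizations to make them comparable, and average replicates to reduce noise.
4. Report log2(treated/untreated) without a length correction, since both values share the same ORF and probe.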